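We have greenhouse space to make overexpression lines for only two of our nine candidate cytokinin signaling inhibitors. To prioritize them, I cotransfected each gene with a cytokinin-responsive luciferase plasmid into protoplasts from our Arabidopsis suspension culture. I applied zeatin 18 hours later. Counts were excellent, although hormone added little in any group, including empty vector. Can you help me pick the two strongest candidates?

Hold off on choosing, because your control has almost no induction for an inhibitor to reduce. By 18 hours, luciferase made without hormone has probably buried the response, even if native target genes still react. Normalizing to baseline will not recover it.

Transfect again early in the morning. Start readings in 200 µM D-luciferin at hour six, and deliver 1 µM trans-zeatin or vehicle at hour seven. Confirm clear induction with empty vector, then rank candidates by how much they reduce the treated-minus-mock curve area, checking fold induction alongside it.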